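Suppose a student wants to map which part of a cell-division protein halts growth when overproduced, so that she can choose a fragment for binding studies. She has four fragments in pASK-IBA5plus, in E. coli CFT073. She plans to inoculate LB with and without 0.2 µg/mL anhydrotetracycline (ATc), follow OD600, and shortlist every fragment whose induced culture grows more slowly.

1. Why could her map be wrong?

ATc given at inoculation slows this strain even with empty pASK-IBA5plus, so inactive fragments could make the shortlist.

2. Would a plasmid-free control warn her?

No. Without the vector, that dose has no significant effect on growth.

3. How should she choose?

She should induce at OD600 0.5, where arrest still shows but the empty vector is not detectably slowed. She should then take forward fragments that stop growth while the empty-vector strain, induced at that same density, continues growing.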